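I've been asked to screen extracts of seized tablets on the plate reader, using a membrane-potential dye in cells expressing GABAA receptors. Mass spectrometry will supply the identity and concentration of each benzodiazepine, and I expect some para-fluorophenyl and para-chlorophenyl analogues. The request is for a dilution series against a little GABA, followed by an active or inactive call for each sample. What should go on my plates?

I can't trust flatness alone. Under patch clamp, some 4′-halogenated benzodiazepines barely affect human α1β2γ2 currents until flumazenil is present, and then they inhibit. My dye may or may not detect that, so I should look. Apparent negatives need 0.96–3000 nM series with and without 3000 nM flumazenil, run independently at least four times. I'll look for responses weaker than the GABA-plus-flumazenil wells and verify those by patch clamp with pure standards. Confirmed drops get reported as inhibition in flumazenil's presence, with no mechanism attached. I'm reserving plates for the paired series.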